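Anyone testing an antiviral coating would assume that bare steel does nothing. Yet during long wet contact, some stainless steel greatly reduces the recovery of certain viruses, and a working coating looks useless beside it. Brief drying, during which the steel is inactive, reveals the coating's effect. A reference that produces the measured effect conceals that effect in the sample.

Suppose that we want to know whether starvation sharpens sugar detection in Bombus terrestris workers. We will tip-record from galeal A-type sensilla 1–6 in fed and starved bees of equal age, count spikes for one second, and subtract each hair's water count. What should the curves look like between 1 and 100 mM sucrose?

Every point is a difference from one reference, so any activity in that reference is charged against the sugar. Water corresponds to the steel, and sucrose to the coating. Counting from the tip, hairs 4–6 fire more to water than hairs 1–3. There is also a twist: nonstimulating sugars silence this firing above about 10 mM, and sucrose probably does too. A hair that gained eight sugar spikes while losing eight water spikes would score zero. Expect curves that rise late, understating sensitivity in both groups and blurring the range where starvation might matter.

Analysis cannot repair this. Water spikes cannot be sorted from those of the main sugar neuron, and an additive position term, like subtraction, assumes a constant background. Record instead from hairs 1–3 in every bee, fed or starved, leaving at least three minutes between contacts. For each group, report the lowest concentration that significantly exceeds water after multiplicity correction, together with the step below it.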